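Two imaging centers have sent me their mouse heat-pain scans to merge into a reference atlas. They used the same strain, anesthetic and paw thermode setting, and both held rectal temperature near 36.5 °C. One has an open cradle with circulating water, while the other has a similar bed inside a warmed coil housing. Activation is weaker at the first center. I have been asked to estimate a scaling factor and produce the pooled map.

A scaling factor assumes that the mice were in the same sensory state, and matching rectal temperatures do not establish that. The floor contact runs above core by approximately (heat lost − heat produced) / (contact area × conductance per unit area). The open cradle loses more heat, so its floor has to be hotter.

I would expect backs near 35 °C at both centers, but the hottest belly skin could be 44–47 °C at the first and closer to 40 °C at the second. Nociceptors begin responding at about 40–42 °C. One group may therefore have had a second noxious stimulus throughout, which can inhibit responses elsewhere on the body.

I will send both centers the same instructions. First, they should calibrate fine fiber-optic sensors, repeating the calibration in the bore because the field can shift readings by degrees. Next, they should recreate their cradle, coil and water settings with a mouse at stable core temperature. The essential reading is at the skin–floor interface above the pipes. I also want mid-trunk and front contacts, back, scalp and air, with nothing averaged across positions.

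Wherever contact passes about 39 °C, new scans need warmer surroundings and a cooler floor. I will recommend a grid support inside a chamber with independent floor and shell heating and air at about 36 °C. The acceptance test is that core, dorsal and ventral readings hold within roughly 0.5 °C of target. Finally, each center should measure what its thermode delivers at the skin and set that beside the belly reading, since equal settings need not mean equal stimuli.

Until then, I will keep the maps separate. If the measurements cannot be made, the atlas will state that skin temperature is unknown and that comparable cradles give about 35 °C dorsally, with ventral peaks of 40–47 °C and conventional designs at the top. I will call this a possible confound. Those ranges are thinly supported, the effect on fMRI is untested, and the scanners differ too. Comparing both warming arrangements on one scanner would help separate the explanations.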